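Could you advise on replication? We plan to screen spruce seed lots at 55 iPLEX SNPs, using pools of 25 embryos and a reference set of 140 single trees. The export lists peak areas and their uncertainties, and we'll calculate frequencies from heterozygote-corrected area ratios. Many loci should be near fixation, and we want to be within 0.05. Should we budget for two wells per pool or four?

Before counting wells, consider that many of your ratios will set a large signal against one that is nearly or wholly absent. Background in the smaller signal tends to push such ratios one way, toward the middle. Repetition reduces scatter, but leaves that average push intact.

With iPLEX, a missing allele is often awarded a little area, probably out of baseline noise. A false area of 2 beside a true 10 makes a fixed lot read about 0.83 as a simple ratio, far outside your tolerance. If your spruce assays behave that way, four wells could agree nicely on diversity that doesn't exist.

Settle the calculation on the reference trees first. Subtract each area's uncertainty to obtain x for A and y for B, exclude assays where x + y is under about 3, zero any negatives, and compute p = atan2(y, x)/(π/2). Compare plots before and after. You're looking for tighter homozygotes and almost stationary heterozygotes, though a clean panel may change little. Process pools identically, then interpolate between the AA, AB and BB means as 0, 0.5 and 1, clamping outside them. Heterozygotes alone can't tell you where those ends lie.

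Now run a few pools made from the typed trees in four wells each, checking that rare alleles survive the subtraction. Budget for two wells if their calibrated averages fall within 0.05 of the known frequencies, and four only if the extra pair closes the gap.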